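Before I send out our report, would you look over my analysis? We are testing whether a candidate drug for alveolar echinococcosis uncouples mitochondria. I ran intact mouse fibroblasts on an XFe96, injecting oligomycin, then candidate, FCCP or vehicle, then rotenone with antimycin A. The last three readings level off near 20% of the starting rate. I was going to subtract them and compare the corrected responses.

Go ahead with that subtraction. It becomes misleading when the inhibitors leave oxygen consumption unchanged, as can happen in intact Echinococcus multilocularis germinal layer cells, because the remainder may then include mitochondrial respiration. Your fibroblasts fall to a low, steady level, which gives a usable estimate of non-mitochondrial consumption.

Average the last three readings in each well and subtract that value from its earlier rates. Compare the candidate's rise after oligomycin with vehicle and FCCP, report the dose, and confirm loss of membrane potential with TMRE.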